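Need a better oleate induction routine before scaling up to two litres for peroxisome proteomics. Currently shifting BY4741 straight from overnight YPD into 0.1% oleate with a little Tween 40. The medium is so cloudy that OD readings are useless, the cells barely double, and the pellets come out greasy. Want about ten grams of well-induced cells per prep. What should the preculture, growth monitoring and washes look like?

I'd add a low-glucose preculture and shift at higher density. BY4741 grows poorly on oleate, so one doubling is normal and most of the biomass has to come beforehand.

1. Dilute the overnight to OD 0.1 in YP with 0.3% glucose and grow for 12 to 16 hours at 30°C, so the glucose runs out.
2. Resuspend at OD 1.5 to 2 in 0.3% yeast extract, 0.5% peptone, 0.5% potassium phosphate (pH 6), 0.1% oleate and 0.2% Tween 40. Emulsify the oleate with the Tween first, and supplement histidine, leucine, methionine and uracil.
3. Induce for 14 to 16 hours in baffled flasks no more than one fifth full.
4. Follow growth with a haemocytometer, or wash 1 ml twice and read the OD in water.
5. Harvest at 4,000 g for five minutes at room temperature, since cold oleic acid solidifies. Wipe the bottle walls, then wash once with 0.1% Tween 40 and twice with water, changing to clean bottles.

Expect roughly 3 to 6 g wet weight per litre, so weigh the pellet from a 200 ml pilot and allow for three or four litres. Check induction by blotting for Pot1 against a glucose control. If yield stays low, add 0.1% glucose to the induction medium, which is consumed early. Spheroplast the cells fresh, because freezing damages peroxisomes.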